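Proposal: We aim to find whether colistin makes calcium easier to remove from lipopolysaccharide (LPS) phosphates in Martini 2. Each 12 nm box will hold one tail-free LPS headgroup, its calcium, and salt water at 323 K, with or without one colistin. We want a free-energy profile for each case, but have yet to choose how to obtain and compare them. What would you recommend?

Review: Forcing ions out of their sites can change the collective state of the material around them, which mixes a second process into a binding profile. In Martini 2 LPS membranes, calcium loss can freeze the headgroup layer, and colistin hastens this, possibly inverting its apparent effect. Those systems need density maps and phosphate fluctuations for every window.

That freezing, however, involves many packed headgroups and the water between them. Your box has a single dissolved headgroup, so there is no such layer.

Ordinary umbrella sampling will do. Bias a smoothly switched count of calcium near the phosphates, using the same definition in both systems. Space the windows so that neighbouring histograms overlap, confirm that early and late blocks agree, and compare the resulting profiles directly.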